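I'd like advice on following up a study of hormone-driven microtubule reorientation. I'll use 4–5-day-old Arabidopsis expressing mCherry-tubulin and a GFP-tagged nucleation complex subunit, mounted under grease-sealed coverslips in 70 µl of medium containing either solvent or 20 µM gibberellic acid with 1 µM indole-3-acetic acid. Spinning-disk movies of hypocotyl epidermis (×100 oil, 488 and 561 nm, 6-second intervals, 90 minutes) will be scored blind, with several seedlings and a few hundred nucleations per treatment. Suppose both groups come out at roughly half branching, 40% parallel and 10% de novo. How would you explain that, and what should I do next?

Nucleation complexes mostly dock on existing microtubules and launch new ones at about 40° or alongside them. Daughters therefore take their orientation from their mothers, and an array can turn without changing its mix of modes.

Your result would mean the hormones leave that mix unchanged, to within roughly ten percentage points. Could 90 minutes of illumination hide a shift? It would need to override mode selection, which is unlikely when identically exposed groups keep nucleating in ordinary proportions. Bleaching mainly costs you detectable events.

Next, use the same movies to confirm that treated arrays turned transverse, then score nucleation rate, daughter angles relative to the cell axis, severing and orientation-dependent lifetimes.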